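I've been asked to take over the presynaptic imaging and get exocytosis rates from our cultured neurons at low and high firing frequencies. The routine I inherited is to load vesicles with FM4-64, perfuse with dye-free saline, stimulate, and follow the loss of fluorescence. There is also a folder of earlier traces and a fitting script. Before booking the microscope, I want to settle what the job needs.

I should keep a dye scavenger flowing during every train. I'll start with 1 mM Advasep-7, introduced at the wash and left in alongside the glutamate receptor blockers.

My reasoning is that the camera counts departing dye, whereas I want fusions. The two agree only if FM4-64 gets away before endocytosis. Perfusion can't guarantee that for a molecule still lodged in membrane, so the old traces may run slow, and I won't pool them with mine.

How will I know it works? Published experience is mixed, so I need my own controls. I'll run FM4-64 with and without Advasep-7, plus FM2-10 with it. If the less sticky FM2-10 still wins, I have more clearance work to do. I also want a brief train, measured from rest to rest, to match the start of a long train in fractional loss per stimulated second.

After subtracting unreleasable fluorescence, I'll calculate k = −(dF/dt)/F over 20-second windows at 20 Hz and 90-second windows at 1 Hz. I expect k to decline at 1 Hz, so I'll report each window.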